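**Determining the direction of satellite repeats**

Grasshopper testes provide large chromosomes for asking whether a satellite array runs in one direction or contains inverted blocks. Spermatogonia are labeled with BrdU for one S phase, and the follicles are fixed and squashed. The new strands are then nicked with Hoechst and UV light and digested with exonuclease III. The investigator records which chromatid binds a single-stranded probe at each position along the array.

A hurried analysis may report inversions that do not exist. Conventional fixation in 45% acetic acid, however routine, can put signal on the wrong chromatid within minutes, probably by opening both strands to digestion. Fix the follicles instead for 4–5 minutes in 13% acetic acid containing 4% formaldehyde. Because this formulation comes from experience with fly rDNA, it needs validation in grasshoppers. Carry unlabeled follicles through the whole procedure, and if they hybridize, decrease the acid until they show essentially no signal while the chromosomes still spread adequately.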